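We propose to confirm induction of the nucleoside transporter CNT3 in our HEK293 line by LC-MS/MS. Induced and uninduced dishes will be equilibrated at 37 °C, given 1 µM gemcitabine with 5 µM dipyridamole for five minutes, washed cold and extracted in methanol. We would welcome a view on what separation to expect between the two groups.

I paused over the combination of a contents measurement and a drug that blocks export, since whatever cannot leave may accumulate and resemble uptake. With unlabelled uridine, dipyridamole nearly quadruples the control and only doubles the induced signal, so 50 nM nitrobenzylthioinosine gives a better ratio. The suggested, untested reason is that control cells retain uridine, including their own.

That penalty requires the control signal to rise, and whether it does depends on the substrate. Yours is gemcitabine, which cells do not make. At this concentration and duration in HEK293 cells, its blanks are negligible and dipyridamole does not raise the control. Dipyridamole in fact gives a wider ratio than either nitrobenzylthioinosine or no inhibitor. Expect very roughly fortyfold from well-induced cells, and proceed with 5 µM dipyridamole as written.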